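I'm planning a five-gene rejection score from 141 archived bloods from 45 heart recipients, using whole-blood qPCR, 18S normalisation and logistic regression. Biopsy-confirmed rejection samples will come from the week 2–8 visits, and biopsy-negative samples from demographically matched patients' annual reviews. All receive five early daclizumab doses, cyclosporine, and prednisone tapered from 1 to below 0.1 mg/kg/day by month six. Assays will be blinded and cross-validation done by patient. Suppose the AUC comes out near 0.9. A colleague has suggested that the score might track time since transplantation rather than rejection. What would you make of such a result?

Consider what else distinguishes your two sets of tubes. Every rejection sample comes from weeks 2–8, when prednisone is still high, daclizumab is blocking CD25 and the patient is recovering from surgery. Every negative sample comes from a year or more later, on a small fraction of that steroid dose and with daclizumab long gone. Rejection and sampling period do not overlap at all.

Could that difference alone give an AUC of 0.9? It would need a score separation of roughly 1.8 standard deviations, which is very plausible. High-dose prednisone raises neutrophils, lowers lymphocytes and changes many transcripts severalfold, probably more than rejection does in whole blood. Five selected genes could easily capture that. Normalising to 18S won't remove it, and blinding and patient-level cross-validation will preserve it because it is present in every fold. Nor can regression adjust for time when time perfectly predicts the label.

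I think your colleague is probably right. The score most likely recognises early treatment and recovery, and would flag stable week-four patients while potentially missing late rejection. A real rejection signal could be present, but this AUC cannot establish it.

Before running the assays, replace the annual controls with biopsy-negative samples from weeks 2–8, matched for week, prednisone dose and daclizumab exposure, with all blood drawn before rejection treatment. Then redo gene selection within the cross-validation. If you already have a score, apply it to early and annual biopsy-negative samples; separation there would demonstrate the confounding. If the archive lacks early negatives, you will need to collect them.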